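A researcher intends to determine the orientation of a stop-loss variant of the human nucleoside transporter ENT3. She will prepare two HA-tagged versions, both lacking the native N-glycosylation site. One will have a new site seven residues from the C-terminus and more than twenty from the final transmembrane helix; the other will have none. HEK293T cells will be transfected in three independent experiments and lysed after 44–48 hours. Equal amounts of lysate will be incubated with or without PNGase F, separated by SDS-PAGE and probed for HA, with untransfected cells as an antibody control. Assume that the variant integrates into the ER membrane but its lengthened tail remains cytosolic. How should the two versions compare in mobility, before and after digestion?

N-glycans are added only in the ER lumen, and PNGase F speeds migration by removing them. Could a shift be absent simply because the site cannot be used or detected? The protein does integrate into the ER, the site is far enough from the membrane, and sites near a C-terminus can be modified after translation. One glycan adds roughly 2–3 kDa, which is normally resolvable, so a luminal tail should give a shifted band. Here the tail is cytosolic and the native site is gone, leaving both versions unglycosylated.

The two versions should therefore migrate together before digestion, and neither should shift after PNGase F treatment.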